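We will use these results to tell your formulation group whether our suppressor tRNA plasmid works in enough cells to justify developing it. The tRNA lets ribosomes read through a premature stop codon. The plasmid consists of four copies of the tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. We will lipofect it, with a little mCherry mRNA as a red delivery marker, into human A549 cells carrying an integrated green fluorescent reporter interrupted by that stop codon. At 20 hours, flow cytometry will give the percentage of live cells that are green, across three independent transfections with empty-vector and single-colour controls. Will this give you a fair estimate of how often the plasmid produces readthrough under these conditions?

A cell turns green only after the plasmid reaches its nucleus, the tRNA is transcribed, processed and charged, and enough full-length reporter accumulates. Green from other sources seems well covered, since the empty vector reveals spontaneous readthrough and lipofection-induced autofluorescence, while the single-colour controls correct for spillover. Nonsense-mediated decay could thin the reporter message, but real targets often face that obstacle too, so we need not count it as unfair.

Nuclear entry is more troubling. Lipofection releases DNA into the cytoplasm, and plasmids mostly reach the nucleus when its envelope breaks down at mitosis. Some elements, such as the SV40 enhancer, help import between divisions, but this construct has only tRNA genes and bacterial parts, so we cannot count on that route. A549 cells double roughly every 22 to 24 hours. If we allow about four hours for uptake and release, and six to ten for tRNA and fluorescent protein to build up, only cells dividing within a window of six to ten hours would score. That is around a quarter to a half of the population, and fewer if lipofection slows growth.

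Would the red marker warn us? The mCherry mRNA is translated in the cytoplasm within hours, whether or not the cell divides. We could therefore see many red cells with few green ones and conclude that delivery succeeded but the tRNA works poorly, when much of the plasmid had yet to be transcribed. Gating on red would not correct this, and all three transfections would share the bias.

Does the planned analysis actually draw that conclusion, though? It counts green cells among all live cells and makes no claim about why the others are dark. We are asked how often readthrough occurs with this delivery method at this time, and reaching the nucleus is part of that performance. Our rough timings help explain why the percentage may be modest, but they do not make it inaccurate.

We should still ask whether adding the marker changes how the plasmid behaves. Because mCherry comes as a separate mRNA, it places no promoter or transcribing polymerase beside the tRNA genes, whose only neighbours are bacterial sequences. A small dose should also take up little of the lipid or the cell's translation capacity. We therefore have no evident reason to expect it to distort the count.

We can go ahead as designed, reasonably confident of a fair estimate under these conditions. When passing on the result, we should state the 20-hour endpoint and explain that red cells lacking green do not necessarily indicate a faulty tRNA.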